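**Imaging can miss active compounds**

In two-dimensional cultures of human induced pluripotent stem cell-derived cardiomyocytes, compounds can raise the hypertrophy-associated transcripts NPPA or NPPB roughly two- to fivefold without detectably changing low-magnification morphology or the share of proBNP-positive cells. Endothelin-1, a strong stimulus, does raise that share and cytoskeletal staining intensity. An imaging screen can therefore pass its positive control while discarding moderate actives that quantitative PCR (qPCR) detects.

Even endothelin-1 can leave cell area unchanged and reduce F-actin fiber area, so neither result means stimulation failed.

The cells' flat shape and structural immaturity may limit morphological responses, but this is not established and would not explain the proBNP misses. Alternatively, the imaging may be too coarse and noisy. Either way, run qPCR before calling a compound inactive.

**Measure both transcripts**

1. Plate about 500,000 cells per well in 12-well plates. Performance in smaller wells is not established.
2. Treat for 24 hours, including vehicle and 100 nM endothelin-1 controls. Consider 10 nM bryostatin-1 as a moderate control.
3. Measure both NPPA and NPPB, because a compound may register on only one. ACTB and 18S are workable references.
4. Compare each compound with vehicle across independent differentiations. As an unvalidated starting rule, call it inactive only if both genes' upper confidence limits fall below 1.5-fold.

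**Before using imaging for triage**

Treat sister wells with vehicle, 100 nM endothelin-1 or 10 nM bryostatin-1. Across about four differentiations, compare 24-hour qPCR with your usual imaging. This shows whether imaging misses this moderate response, but not why.

If qPCR misses either treatment, troubleshoot cells and reagents first. If only qPCR detects bryostatin-1, do not triage by imaging. If an imaging readout reliably detects both, use it to prioritize compounds for qPCR, but it could still miss weaker or differently acting ones.

**Where imaging still works**

These misses are known for protein kinase C modulators in one human line on gelatin, imaged at 10x, with proBNP read at 24 hours and morphology at 48. Whether they extend to other lines, compounds, doses or culture conditions is not established. Imaging does catch one moderate active: the inhibitor Gö6976 increases fiber area.

In neonatal rat myocytes, cytoskeletal intensity and fiber measurements together broadly track transcripts, unless clumping prevents fiber analysis. In the human cells, proBNP staining detects a strong endothelin-1 response, but losing that signal does not prove transcripts are back at baseline.

If your question is whether cells enlarge, transcripts cannot answer it and area may miss growth. Try confocal volume measurements, though their advantage is not established. If it is whether a compound activates hypertrophy-associated genes, decide by qPCR.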